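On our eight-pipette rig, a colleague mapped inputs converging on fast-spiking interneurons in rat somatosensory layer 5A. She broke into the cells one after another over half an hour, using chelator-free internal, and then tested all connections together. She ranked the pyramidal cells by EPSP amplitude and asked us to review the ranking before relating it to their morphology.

The ranking may partly reflect patching order. Presynaptic dialysis appears to increase release at these synapses, nearly doubling EPSPs within 20–30 minutes while lowering failures and paired-pulse ratio. Testing everything together therefore favours the pyramidal cells opened first.

She should compare inputs at equal times after each pyramidal break-in, keeping early and plateau values apart. To verify the source, she should retain an interneuron for at least 45 minutes and patch a new input, then separately retain a pyramidal cell and patch a new target. Renewed growth only with new inputs would implicate presynaptic dialysis.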